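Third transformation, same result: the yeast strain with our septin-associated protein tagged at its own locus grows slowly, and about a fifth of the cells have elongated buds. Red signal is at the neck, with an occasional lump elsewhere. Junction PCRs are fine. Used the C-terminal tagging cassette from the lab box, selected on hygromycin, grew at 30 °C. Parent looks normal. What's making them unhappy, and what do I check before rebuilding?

The fusion is probably partly disrupting the septin collar, which triggers a Swe1-dependent delay and elongated buds. Three matching transformations make a stray mutation unlikely.

Given the lumps, I'd suspect the red protein first. DsRed is tetrameric, and even tdTomato or mCherry can upset tightly packed assemblies. Next come a blocked C terminus and altered expression from replacing the native 3' UTR.

Check in this order:

1. Sequence the cassette and fusion junction to establish the actual fluorophore, linker and frame. Lab box labels can mislead.
2. Compare with the deletion phenotype. If the null is healthy, your fusion is actively interfering. Rescue by an untagged copy suggests lost function.
3. Blot for cleavage, and compare levels with the parent if you have an antibody to the protein.
4. Look for a C-terminal targeting motif, or a close neighbouring gene that the insertion could disturb.

I'd rebuild with mEGFP or mNeonGreen on a flexible linker of about ten residues, alongside a control with just a stop codon, terminator and marker. If green is healthy, blame the red tag, and try mScarlet-I if you need red. If only the control is healthy, tag the N terminus under the native promoter. If both are sick, tag markerlessly, keeping the native UTR.

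Score about 200 log-phase cells per strain, grown without hygromycin.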